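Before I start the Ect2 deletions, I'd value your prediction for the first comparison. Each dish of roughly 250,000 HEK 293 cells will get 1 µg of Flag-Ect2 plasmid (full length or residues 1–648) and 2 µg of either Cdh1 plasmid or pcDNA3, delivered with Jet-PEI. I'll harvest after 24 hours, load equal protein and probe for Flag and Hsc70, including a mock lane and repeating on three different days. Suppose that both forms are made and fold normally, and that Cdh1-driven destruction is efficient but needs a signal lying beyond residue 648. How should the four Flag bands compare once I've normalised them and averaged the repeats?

Each Cdh1 dish is compared with a separate pcDNA3 dish, so the question is what else differs between them. Hsc70 corrects for protein loaded, but it comes from all cells and cannot correct for transfection. In principle, poor Cdh1 delivery could make residues 1–648 look resistant. To disguise efficient destruction, however, Cdh1 delivery would have to fail, or Ect2 delivery rise severalfold, specifically in that dish on all three days. With the same cells, Cdh1 plasmid and total DNA, that is unlikely. The plasmids also enter together in PEI complexes, and the twofold excess of Cdh1 plasmid means most Flag-positive cells should receive it. Ordinary dish variation, roughly tens of percent, will add scatter without erasing the contrast.

Cdh1 plasmid also differs from empty vector in making a protein that competes for expression capacity and can disturb the cell cycle. That could lower Flag output somewhat, but it should affect both constructs similarly and is unlikely to rival efficient degradation within 24 hours.

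What need not cancel is the difference between the two proteins themselves. They may be expressed or transferred to the membrane unequally, and endogenous Cdh1 may already trim the full-length level. Each construct should therefore be normalised to its own pcDNA3 lane, which removes these baseline differences.

The expected result is three strong bands and one weak one. Full-length Ect2, at roughly 100 kDa, should be clear with pcDNA3 and much fainter with Cdh1. The 1–648 form, at roughly 75 kDa, should be about equally strong with and without Cdh1, and may somewhat exceed the full-length control. With each control set to 1, rough expectations are 0.1–0.3 for full length plus Cdh1 and near 1 for the truncation plus Cdh1. The mock lane should have neither band.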